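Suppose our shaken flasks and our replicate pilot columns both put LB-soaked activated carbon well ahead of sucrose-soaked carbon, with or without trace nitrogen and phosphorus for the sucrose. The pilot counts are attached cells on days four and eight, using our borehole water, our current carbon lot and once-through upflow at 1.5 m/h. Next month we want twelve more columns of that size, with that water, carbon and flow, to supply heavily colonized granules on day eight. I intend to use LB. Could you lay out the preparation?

Go ahead with LB. Choosing a preload goes wrong when a closed flask stands in for a flowing column. Mineral shortage can put LB ahead in flasks, while sucrose gives several times more early biofilm in once-through columns of the same groundwater. Your choice already rests on attached counts from columns with the water, carbon and flow you will use, taken at the age you need. Sucrose lost there both with and without nutrients, so the question is settled for this job.

1. Wash and dry enough carbon from the current lot for all twelve columns, and record its dry mass.
2. Make sterile LB at the strength used for the pilot, and keep a sample for dissolved organic carbon measurement. Keep the pilot's ratio of liquid to carbon and its loading conditions too. A workable routine is 4 mL per gram, shaken for 24 hours at room temperature and 150 rpm.
3. Measure dissolved organic carbon in the spent solution. Multiply the fall in concentration by the liquid volume and divide by the dry mass to obtain uptake per gram for your batch record.
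4. Drain the granules and shake them in sterile purified water for 24 hours to remove loosely held medium.
5. Pack the columns to the pilot's bed depth, which preserves the contact time. Feed borehole water upward at 1.5 m/h and send the outflow to waste.
6. On day eight, collect granules from the layer you sampled in the pilot. Sonicate 1 g of wet carbon in 10 mL water for 30 seconds, stain with SYBR Green I, and count by flow cytometry. Dry a separate weighed portion so that you can report cells per dry gram.

Work backward from the day you need the granules. Allow two days for loading and rinsing and eight for growth, and put the carbon into LB ten days before harvest.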